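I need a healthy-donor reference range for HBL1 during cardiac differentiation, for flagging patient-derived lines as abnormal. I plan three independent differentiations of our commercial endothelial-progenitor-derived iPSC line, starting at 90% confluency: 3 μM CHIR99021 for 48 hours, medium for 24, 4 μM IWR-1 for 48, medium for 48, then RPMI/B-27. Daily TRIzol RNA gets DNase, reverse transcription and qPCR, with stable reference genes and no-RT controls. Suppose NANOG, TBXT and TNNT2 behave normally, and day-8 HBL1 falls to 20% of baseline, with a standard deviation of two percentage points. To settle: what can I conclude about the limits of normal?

Suppose I adopt this range and later discover that it has flagged perfectly normal lines. What could have gone wrong with every control passing? The reference genes and no-RT reactions support the measurement, while NANOG, TBXT and TNNT2 show that differentiation worked. None of them tells me whether another healthy person's cells would give the same number.

That takes me back to the choice of material. Three differentiations of one line represent one donor and one reprogramming history. The standard deviation of two points measures how reproducibly that line behaves, and contains no information about variation between donors.

I doubt that the decline itself is peculiar to this line, since a pluripotency-associated transcript should fall as cells differentiate. Its size and timing are much more vulnerable. Genetic background, baseline expression and responsiveness to 3 μM CHIR99021 all vary among healthy lines, and the endothelial-progenitor origin could add a difference from the patient lines.

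How much variation would matter? Taking the mean plus or minus two standard deviations gives 16–24%, only about 0.3 qPCR cycles either side of the mean. A healthy line with a modest 1.5-fold difference would read roughly 13% or 30% and be flagged. I would expect differences of that size to be common. Widening the interval to allow for only three runs would still leave donor variation unmeasured.

I can therefore conclude that HBL1 reproducibly falls about fivefold by day 8 in this line under this protocol, but I cannot set any limits of normal. I would need unrelated healthy donors, matched to the patients for source tissue, reprogramming and culture, with the donor as the unit of analysis. Roughly 10–20 would give a provisional spread, whereas a formal nonparametric reference interval conventionally needs about 120. The commercial line would serve well as a control between batches.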